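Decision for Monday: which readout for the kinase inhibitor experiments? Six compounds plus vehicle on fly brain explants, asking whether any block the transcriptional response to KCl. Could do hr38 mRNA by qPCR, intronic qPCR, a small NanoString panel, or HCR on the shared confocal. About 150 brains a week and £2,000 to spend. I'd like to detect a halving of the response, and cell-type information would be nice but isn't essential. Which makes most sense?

I'd use hr38 mRNA qPCR. It is cheap enough to replicate properly, and replication and the size of the induction will decide whether you can see a halving.

- Run eight conditions: vehicle alone, vehicle with KCl, and the six compounds with KCl. Double up both vehicle groups, since every comparison depends on them. At five brains per pool, that is 50 brains per run and three runs a week.

- Plan on six runs over two weeks, analyzing delta Ct with day as a block and Dunnett's test against stimulated vehicle.

- Preincubate with inhibitor for 30 minutes and keep it present during 90 minutes of KCl, with DMSO matched at about 0.1%. Without fly data, 1 to 10 µM is a common starting range. KCl induction is slow in fly brains, so the hour that suits optogenetics may give you only two- to threefold hr38.

- Measure hr38, sr and two reference genes. Allow roughly £800 to £1,200, leaving the rest for dose responses and inhibitor-only controls on hits.

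Check your window before starting the compounds. The peak time is uncertain, so compare 60, 90 and 120 minutes against time-matched saline. Halving a tenfold response above baseline shifts the result by about 0.85 cycles, whereas halving a threefold response shifts it by only 0.6. With a replicate SD near 0.3 cycles, six runs should cover the former, but allow eight to ten for the latter.

Intronic qPCR is the better choice if induction is weak because dissection has left a high mRNA baseline. DNase-treat and random-prime from the start so that you can try it on the same cDNA, with no-RT controls. If you switch, test earlier harvests at 30 and 60 minutes.

NanoString would exceed your budget at this sample number, though it is useful later for asking whether a hit blocks the whole program. HCR is slow to quantify across eight conditions on a shared confocal, so save it for locating the effect of your best one or two compounds.

Treat negatives cautiously, as a compound may not cross the glial sheath or inhibit the fly kinase. For a MEK inhibitor, a phospho-ERK blot is an easy check.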